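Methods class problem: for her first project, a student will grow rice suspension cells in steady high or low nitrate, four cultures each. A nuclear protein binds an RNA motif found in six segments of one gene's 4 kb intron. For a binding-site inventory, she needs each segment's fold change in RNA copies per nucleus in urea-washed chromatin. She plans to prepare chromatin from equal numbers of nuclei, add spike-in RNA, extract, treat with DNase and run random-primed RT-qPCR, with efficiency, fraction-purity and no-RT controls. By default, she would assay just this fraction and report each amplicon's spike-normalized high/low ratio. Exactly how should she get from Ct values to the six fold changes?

We want copies per nucleus in chromatin, so let's check that a spike-normalized ratio delivers that. It requires equal starting material, the same amount of spike in every tube, and comparable recovery. She starts with equal numbers of nuclei, and the spike tracks extraction and reverse transcription. It misses losses during chromatin preparation, but random losses will appear in the scatter among four cultures, and her purity controls address unequal fractionation. Genomic DNA would mimic intronic RNA, which DNase and the no-RT controls cover.

Does working inside an intron change anything? Upstream segments are transcribed earlier, and nitrate could alter elongation, splicing or intron decay, so the six ratios need not agree. That would matter if we were inferring transcription rate or protein occupancy. Here we want the amount of each segment present, whatever the cause, and for the same reason we need no other fraction. Random priming may favor some segments, but that bias cancels when we compare each amplicon with itself across conditions.

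Now we can calculate. We average technical replicates and write each amplicon's measured amplification factor as E, which is 2 for perfect doubling. For every culture and segment, the log abundance relative to the spike is y = Ct(spike) × log2 E(spike) − Ct(segment) × log2 E(segment), apart from a constant that will cancel. We then take D = mean y of the four high cultures − mean y of the four low cultures, and the fold change is 2^D. Its 95% interval is 2^(D ± t × SE), where SE is the standard error of that difference and t is about 2.45 for six degrees of freedom, given similar variances. With perfect efficiencies, this reduces to the familiar 2^(−ΔΔCt).

There is little risk that these ratios misrepresent the quantity she needs. She should assay the chromatin fraction as planned and report the six spike-normalized high/low ratios separately, each with its interval.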